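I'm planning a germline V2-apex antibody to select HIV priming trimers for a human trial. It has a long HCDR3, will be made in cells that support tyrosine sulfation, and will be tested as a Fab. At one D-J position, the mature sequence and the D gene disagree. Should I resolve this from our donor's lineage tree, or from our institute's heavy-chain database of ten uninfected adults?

Many would ask first about missing sulfation, but your expression cells provide for it.

What matters is whom the construct represents. Tracing something to its origin tells you how a random process turned out once, and says little about how it usually turns out. Your tree leads back to one recombination, while trial participants will bring their own, often perhaps with a third residue. Should the tree favour the mature residue, you may overestimate binding and select an inadequate trimer. How large that bias generally is remains unknown.

Use the database, since you need the precursor that is common across people. Search from the D motif to the anchored end of HCDR3, with a wildcard at the disputed position. Begin at your antibody's loop length and widen if necessary, as matches can be rarer than one per million. Count clonotypes once per donor, check that the leader survives dropping any one donor, and use it even if binding weakens.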